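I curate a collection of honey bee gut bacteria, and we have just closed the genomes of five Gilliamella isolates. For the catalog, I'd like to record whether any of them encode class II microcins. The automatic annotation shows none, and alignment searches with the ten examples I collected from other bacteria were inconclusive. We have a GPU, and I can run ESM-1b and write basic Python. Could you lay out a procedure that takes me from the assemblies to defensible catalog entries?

Most people would embed the annotated proteins and take the best cosine matches. Annotation can omit microcins, however, and cosine can miss a real one with all ten queries when it competes against a genome's worth of sequences. An empty result would tell you very little. Step 3 is the one that matters most.

1. Translate each assembly in all six frames and retain ORFs 30–150 residues long.
2. Run these and your complete query sequences through ESM-1b, taking the mean across residues. Do not rescale the output.
3. Score every ORF against each query by Manhattan distance, which is `np.abs(X - q).sum(axis=1)` for an ORF matrix X and query vector q, and sort ascending. Plain Euclidean distance is nearly as good. Avoid unit normalization, which erases vector length and makes Euclidean rank exactly as cosine does.
4. Validate on your own data, because the supporting evidence is slim and not every lab sees the same benefit. Mix the known microcins into one isolate's entire ORF set and require them to retrieve each other in the top five, leaving out self-matches. A few hundred ORFs make too easy a test. Switch metrics or standardize only if recovery is at least as good.
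5. Graph the lowest 50 distances for each query. Give priority to ORFs that take one of the first two places for several queries and are clearly separated from the remainder.
6. Examine those for a 15–18-residue leader of the double-glycine type, hydrophobic positions −4, −7 and −12 relative to cleavage, and about 12–26% glycine. Check the neighborhood for genes encoding an ABC exporter with a peptidase domain and a membrane fusion protein. Many hits may fail this inspection.
7. Look for the conserved exporter independently in each genome. If it is present without a candidate, suspect a missed microcin.

Catalog convincing hits as "putative" until they are tested experimentally. Enter "not detected" only when the very same pipeline has passed step 4.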